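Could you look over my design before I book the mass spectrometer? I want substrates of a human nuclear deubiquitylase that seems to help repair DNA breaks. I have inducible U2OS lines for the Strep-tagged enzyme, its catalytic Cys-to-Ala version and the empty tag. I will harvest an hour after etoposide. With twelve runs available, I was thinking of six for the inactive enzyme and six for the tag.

Split those runs three ways and make wild type your main bait. Inactive enzymes sometimes trap substrates, but the alanine substitution can also abolish binding that wild type supports, probably by leaving free ubiquitin lodged in the active site. That explanation is inferred from little evidence, so keep both baits.

1. Lyse with 0.5% NP-40 and 20 mM N-ethylmaleimide, digest with Benzonase at low salt, then extract and wash at 300 mM NaCl.
2. Probe a pilot for ubiquitin without running off the 8–17 kDa region. Heavy mono- or di-ubiquitin bands confined to the mutant suggest blockage.
3. Compare each bait with empty tag, accepting hits from either at twofold enrichment and a 5% false discovery rate. This step matters most, because it preserves proteins that only wild type recovers. Pursue those first if the mutant looks blocked.
4. Confirm by reciprocal and endogenous immunoprecipitation, adding ethidium bromide to test for DNA bridging.
5. Purify ubiquitylated candidates from treated cells, wash with 1 M NaCl, add recombinant enzyme or tag alone, and blot for ubiquitin loss.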